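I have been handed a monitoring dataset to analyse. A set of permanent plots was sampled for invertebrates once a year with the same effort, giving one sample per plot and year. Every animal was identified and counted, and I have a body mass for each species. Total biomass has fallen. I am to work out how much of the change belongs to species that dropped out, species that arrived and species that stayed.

Even simultaneous samples would differ in species, so I need a noise baseline. Shuffling individuals between years while keeping their totals would build the decline into it. Instead, I'll randomly split each sample's individuals into halves A and B, then partition their biomass difference into lost, gained and shared species, in both directions. That is my zero-year point. I'll compare years using those same halves, A with A and B with B, and see which components depart from it as the gap lengthens. Clumping could make halves understate noise, so I'll ask for any true replicates to check against.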